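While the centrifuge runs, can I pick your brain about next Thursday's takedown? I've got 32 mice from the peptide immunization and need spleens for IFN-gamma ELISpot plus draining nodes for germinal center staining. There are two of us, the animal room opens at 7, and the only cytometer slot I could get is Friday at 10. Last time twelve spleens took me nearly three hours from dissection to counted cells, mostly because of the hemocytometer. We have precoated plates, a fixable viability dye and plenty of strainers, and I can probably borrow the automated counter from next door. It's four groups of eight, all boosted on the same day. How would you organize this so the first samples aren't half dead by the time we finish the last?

Run four batches of eight, each with two mice per group, euthanizing each batch only when you're ready. Borrow the counter and check it against your hemocytometer beforehand.

- On Wednesday, label tubes and prepare media and plate maps.
- From 7 on Thursday, one person dissects while the other processes spleens, allowing 75 minutes per batch. Keep nodes and cells in medium on ice.
- Block plates early and plate after every second batch, typically 250,000 cells per well, so spleens wait under four hours.
- That afternoon, dissociate nodes, stain for viability and surface markers, fix, wash and refrigerate in the dark. Treat compensation controls identically.
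- On Friday, acquire at 10, then develop the ELISpots.

If you fall behind, delay the next batch.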